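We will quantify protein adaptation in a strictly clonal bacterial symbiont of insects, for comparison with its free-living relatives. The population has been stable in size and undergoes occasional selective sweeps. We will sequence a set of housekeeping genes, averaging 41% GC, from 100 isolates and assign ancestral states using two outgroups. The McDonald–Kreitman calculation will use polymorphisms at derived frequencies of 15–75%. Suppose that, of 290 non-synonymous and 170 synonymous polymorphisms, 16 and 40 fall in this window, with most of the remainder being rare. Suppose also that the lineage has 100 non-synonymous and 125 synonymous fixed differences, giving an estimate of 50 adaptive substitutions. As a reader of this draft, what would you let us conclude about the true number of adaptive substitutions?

The arithmetic holds. The window gives a ratio of 16 to 40, or 0.4, so 125 synonymous differences predict 50 non-synonymous ones, leaving an excess of 50. Calling that excess adaptive assumes that non-adaptive changes fix in the same ratio as they appear at intermediate frequencies.

Several familiar worries seem minor. Two outgroups should limit ancestral misassignment, 41% GC suggests no extreme compositional bias, and stable size removes the usual demographic explanation. The count of 16 makes the estimate imprecise, especially with linked sites, but imprecision alone gives it no direction.

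Outside the window there are 274 non-synonymous and 130 synonymous polymorphisms, mostly rare, a ratio of about 2.1. That suggests many deleterious variants held at low frequency. Excluding them is normally sensible because they seldom fix, and any remaining in the window would make the estimate conservative. It is tempting, then, to read 50 as a minimum.

Strict clonality undermines that reading. A beneficial mutation anywhere in the genome sweeps its entire background to fixation, including whatever mildly deleterious variants that cell carried. Between sweeps, selection can keep those same variants from reaching 15%. They can therefore contribute to divergence while being underrepresented in the window, and the calculation would credit them as adaptive. The drivers need not lie in these housekeeping genes at all.

This could be large enough to matter. If non-adaptive changes fixed at a ratio of 0.8, well between the window and rare-variant ratios, they would explain all 100 differences. That does not show that they did, but these counts cannot exclude it. Free-living relatives that recombine would suffer less from this bias, so the comparison could mislead too.

I would let you report an excess of about 50 non-synonymous substitutions over the window-based expectation, while stating that the true adaptive number is undetermined and could be far smaller, even zero. I would not accept 50 as a lower bound or as evidence of more adaptation than in the relatives. I am confident about that limit, and I think overestimation is likely, although these data cannot say by how much.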